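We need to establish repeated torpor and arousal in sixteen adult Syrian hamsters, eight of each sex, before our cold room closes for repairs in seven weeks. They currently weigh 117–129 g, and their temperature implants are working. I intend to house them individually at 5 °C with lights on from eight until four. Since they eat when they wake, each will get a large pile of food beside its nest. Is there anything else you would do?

Syrian hamsters hibernate much sooner when food runs short, so that pile could mean waiting three months. Obtain approval for restriction in the cold, since failed arousal can kill. Allow three full weeks of cold with normal feeding, which seems important for repeated rewarming, and keep weights within 115–135 g. Next, take away stored food, sparing nests, and feed 10 g, then 5 g, then 3 g each day, always with water. Onset should follow about ten days after restriction starts. Chow and seeds differ in energy, so pilot one, monitoring weight, breathing and arousals.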